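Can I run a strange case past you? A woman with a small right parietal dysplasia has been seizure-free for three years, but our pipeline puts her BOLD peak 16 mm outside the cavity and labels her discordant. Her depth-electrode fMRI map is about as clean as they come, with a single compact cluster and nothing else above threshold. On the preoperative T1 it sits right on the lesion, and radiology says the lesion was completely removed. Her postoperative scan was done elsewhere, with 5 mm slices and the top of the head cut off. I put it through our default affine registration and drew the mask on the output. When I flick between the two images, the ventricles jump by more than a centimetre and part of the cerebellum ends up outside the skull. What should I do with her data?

Keep her in and redo the registration. Those jumping ventricles mean it failed, so the 16 mm is meaningless, and she is probably concordant.

1. Redraw the cavity on the native postoperative scan.
2. Align it roughly to the preoperative T1 by hand, then register rigidly with mutual information, masking out the cavity and missing vertex. An affine fit can stretch a truncated head.
3. Check that the ventricles and nearby sulci match, transfer the mask with nearest-neighbour interpolation, and remeasure, allowing about 5 mm of uncertainty.

If the cavity is cut off or alignment still fails, request a 1 mm T1 or use a blinded neuroradiologist's rating. Document the correction and check everyone else's registration, including the concordant patients, since this failure got through silently.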